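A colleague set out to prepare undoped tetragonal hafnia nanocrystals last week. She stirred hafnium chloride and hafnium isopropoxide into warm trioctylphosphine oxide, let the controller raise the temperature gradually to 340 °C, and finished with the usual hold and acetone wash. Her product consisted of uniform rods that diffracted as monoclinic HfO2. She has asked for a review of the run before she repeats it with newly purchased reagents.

Rods like these arise when the precursors sit in the solvent as it heats, most likely because they nucleate on the way to 340 °C. New reagents would follow the same path. She should instead bring the solvent alone to 340–390 °C, then empty the dry, equimolar precursor blend into it at once with vigorous stirring. This needs an argon counterflow, a shield and a hood. She can expect tetragonal dots, which she should confirm by diffraction. There is no need to avoid 390 °C, since it preserves that phase and makes the dots a little smaller.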